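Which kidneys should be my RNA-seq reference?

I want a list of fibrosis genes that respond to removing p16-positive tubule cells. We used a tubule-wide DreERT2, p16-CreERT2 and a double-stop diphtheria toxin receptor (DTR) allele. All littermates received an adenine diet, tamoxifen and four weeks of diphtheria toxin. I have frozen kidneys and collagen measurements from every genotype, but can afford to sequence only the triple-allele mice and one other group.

Most people would pick p16-CreERT2;DTR to match the knock-in, but I would sequence DreERT2;DTR. Dre leaves the entire tubular lineage behind one possibly leaky stop, so repeated toxin may provoke fibrosis without Cre. Against a Dre-negative reference, those injury genes would contaminate your list. Your DreERT2;DTR mice received both tamoxifen and toxin, so they share that background. Note in your methods that p16 driver effects remain uncontrolled. The idea has only slender support, from liver, so check your collagen data for an excess in DreERT2;DTR mice over the other controls.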